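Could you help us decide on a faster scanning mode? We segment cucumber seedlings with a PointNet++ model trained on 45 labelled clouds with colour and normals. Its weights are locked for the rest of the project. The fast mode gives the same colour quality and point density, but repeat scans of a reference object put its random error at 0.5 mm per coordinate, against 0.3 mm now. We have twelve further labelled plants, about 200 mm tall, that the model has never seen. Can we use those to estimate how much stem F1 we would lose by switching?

Yes. Simulate the fast mode by adding noise that matches its measured error.

Realistic noise can be much too weak when it serves as training augmentation for a few dozen plants. There, the aim is to reduce overfitting, and noise that wrecks organ shapes may work best. Your weights are locked, however, so the network will learn nothing from these clouds. You are predicting how it responds to an instrument, and the instrument should set the amount.

1. Run the model on the twelve unaltered plants and record stem F1 for each.

2. Calculate the extra noise. Independent variances add, so the standard deviation you need is √(0.5² − 0.3²) = 0.4 mm.

3. Add independent Gaussian noise with that standard deviation to every coordinate, keeping colours and labels as they are. Do this in millimetres, before any rescaling. For a 200 mm plant it amounts to 0.002 of the height.

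4. Pass the clouds through your normal preprocessing. If that estimates normals from the points, let it estimate them from the noisy points, since the same will happen to real fast scans.

5. Repeat with about ten noise draws per plant. Where possible, use the same point subsample for each noisy cloud and its unaltered partner, so that sampling differences do not obscure the comparison.

6. Average the draws within each plant and subtract that plant's original score. Report the mean change with an interval based on the twelve plants, because repeated draws are not additional plants. Compare it with the largest loss you would accept, decided beforehand.

7. If the loss is acceptable, scan a few seedlings in both modes and compare their segmentations. Real errors can cluster along leaf edges and thin stems in ways that independent noise misses.

If the real scans agree with the simulation, go ahead and switch.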